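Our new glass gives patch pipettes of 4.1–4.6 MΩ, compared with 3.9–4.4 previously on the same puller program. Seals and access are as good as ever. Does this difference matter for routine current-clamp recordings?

No, that difference doesn't matter, so carry on with the new glass and the same program. The shift is about 0.2 MΩ, or 5%, the two ranges largely overlap, and both are comfortably within the usual 3 to 6 MΩ for whole-cell recording from neuronal somata. You could see as much from a change in room humidity or an ageing filament.

What affects the recording is the access resistance after break-in, which is typically several times the pipette resistance, and you've already found that to be as good as ever. Even if the extra 0.2 MΩ went entirely uncompensated, it would give an error of only 0.1 mV during a 500 pA step. Balancing the bridge on each cell removes that anyway.

Set pipette capacitance neutralization for each recording as usual, and keep your existing limits for access resistance and drift. You can pool these cells with your earlier ones without running a separate comparison. Just note the date of the change and the glass type and lot in your notebook. If the new glass has a different wall thickness, the neutralization setting may land somewhere slightly different, which is worth getting right if you measure spike width or rate of rise.

I would only touch the program if the pipettes crept up to around 6 MΩ and breaking in became harder, or if the two tips from one pull stopped matching. In that case, check the filament's condition and alignment first. On a Sutter-style puller, run a ramp test with the new glass and reset the heat relative to that value, then lower the velocity slightly if you want larger tips. On a two-stage vertical puller, slightly less heat on the second pull does the same job. Save a copy of the current settings before changing anything, since they are giving you good pipettes.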